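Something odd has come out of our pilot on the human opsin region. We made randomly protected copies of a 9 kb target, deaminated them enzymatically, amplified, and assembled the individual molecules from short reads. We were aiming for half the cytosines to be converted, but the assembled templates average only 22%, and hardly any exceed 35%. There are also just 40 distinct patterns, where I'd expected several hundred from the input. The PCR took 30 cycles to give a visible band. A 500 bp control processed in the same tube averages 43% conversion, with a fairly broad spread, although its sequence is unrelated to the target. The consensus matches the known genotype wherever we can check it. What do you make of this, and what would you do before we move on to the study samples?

Most likely, long PCR is selecting a few lightly converted molecules, which explains both the low conversion and the 40 patterns. A correct consensus doesn't exclude this, so hold the study samples.

Sequence a few 300 bp target amplicons from the deaminated material before long PCR, using conversion-neutral primers.

1. Conversion near 43% points to selection. Try replacing half the dCTP in the long PCR with 5-methyl-dCTP, which preserves the patterns and can help long converted templates amplify. It may not remove the bias, so compare conversion and pattern counts with and without it. Use a uracil-tolerant long-range polymerase, check that primer sites tolerate conversion, and try longer extensions at 65 °C. Aiming for 30% conversion should also improve recovery.
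2. Conversion near 22% suggests reannealing or overprotection of the target, which your unrelated control could miss. Denature more thoroughly and snap-cool, then reduce the protected nucleotide fraction if necessary.

Proceed when replicates recover enough distinct patterns from every expected haplotype. Otherwise, use overlapping 3 to 4 kb templates, since extra cycles won't restore diversity.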